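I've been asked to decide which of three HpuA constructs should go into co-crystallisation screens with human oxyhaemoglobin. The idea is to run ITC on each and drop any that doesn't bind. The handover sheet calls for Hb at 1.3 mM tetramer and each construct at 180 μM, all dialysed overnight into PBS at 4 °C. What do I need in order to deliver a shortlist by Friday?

My shortlist depends on a flat trace meaning no binding, and this preparation doesn't guarantee that. With one version of HpuA and human Hb this concentrated, a night of cold dialysis without reductant can make a real interaction disappear. I can't assume our constructs are exempt, and I could discard the best one.

I'll put 1 mM β-mercaptoethanol in the PBS for the Hb and all three constructs. That practice comes from bench experience, with no recorded head-to-head test. Just using new Hb in the morning isn't enough, since the receptor might be the one that fails. Then I'll inject Hb into each construct at 25 °C and subtract matching injections into dialysate, to remove the heat of tetramers coming apart.

If a construct has an essential disulphide, I'll instead gel-filter it and the Hb, promptly titrate 600–800 μM construct into 20–40 μM Hb, and subtract a construct-into-buffer run.

ITC can miss binding anyway, so anything still flat gets a pull-down with undialysed proteins before I cross it off.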